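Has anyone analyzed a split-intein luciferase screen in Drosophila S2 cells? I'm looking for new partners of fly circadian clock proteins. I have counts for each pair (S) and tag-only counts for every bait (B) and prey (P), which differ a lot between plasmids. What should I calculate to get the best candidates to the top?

Your counts combine real binding with accidental encounters between tags. The accidental part grows with expression, but can lag well behind B × P, so simply dividing by that product can bury abundant partners.

Let your own cells tell you the slope. Rerun the screen and controls with a few dozen unrelated pairings whose B × P values bracket your candidates'. Using just those pairings, regress log S on log(B × P) to get intercept α and slope β. Then sort everything by log S − α − β·log(B × P). Your best candidates sit farthest above the line.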